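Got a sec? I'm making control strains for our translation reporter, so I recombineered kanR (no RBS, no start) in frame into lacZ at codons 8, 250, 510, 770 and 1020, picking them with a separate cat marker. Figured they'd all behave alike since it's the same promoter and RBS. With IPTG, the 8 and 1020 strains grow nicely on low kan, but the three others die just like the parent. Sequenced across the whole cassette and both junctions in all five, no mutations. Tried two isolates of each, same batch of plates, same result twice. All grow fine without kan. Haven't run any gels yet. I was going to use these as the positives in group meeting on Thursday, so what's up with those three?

Your strains are probably fine. In E. coli, in-frame kanR fusions can work at the extreme ends of a gene yet fail in between, even on low kan. This varies between labs and reporters, so check it at another gene before generalising.

The same promoter and RBS give you similar initiation, but each strain hangs KanR off a different piece of LacZ. At codon 8 it carries only a short tag, and at 1020 it follows essentially complete LacZ. The middle three carry incomplete LacZ, which may misfold and take KanR with it, or those insertions may destabilise the mRNA. Neither explanation is established. The 1020 strain also shows that ribosomes get through all three positions.

To check, run a Western on soluble and pellet fractions from all five after induction, using an antibody against your KanR protein. Signal mainly in the pellet means aggregation, little signal or small fragments suggests degradation or low mRNA (RT-qPCR helps separate these), and plenty of soluble full-length fusion suggests the enzyme is obstructed. Before Thursday, you could also spot dilutions at 25 to 30 °C across a few IPTG and kan levels, alongside the parent, since cooler growth may rescue folding.

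Use 8 and 1020 as your positives, and present the others as in frame but not resistant, cause still unknown. They're a useful warning that your reporter can miss translated sequences. If you need internal positives, try a flexible linker or translational coupling so that KanR is made as a separate protein.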